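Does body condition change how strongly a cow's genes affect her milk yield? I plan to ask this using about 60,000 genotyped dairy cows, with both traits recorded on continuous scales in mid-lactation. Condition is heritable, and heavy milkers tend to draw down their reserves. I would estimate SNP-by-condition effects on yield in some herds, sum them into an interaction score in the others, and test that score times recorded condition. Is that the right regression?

**Best answer:** Replace recorded condition in the product with its additive polygenic score.

Suppose yield actually modifies genetic effects on condition. Condition then contains g×yield, where g is a genetic value. Your interaction score picks up g, so your product contains roughly g²×yield, and you are predicting yield from itself. A reverse interaction explaining around a tenth of the variance in condition gives false positives consistently. I doubt robust standard errors would rescue you.

In about 80% of the cows, run your interaction scan plus an additive scan of condition. In the remaining herds, compute yield's additive and interaction scores, S_add and S_int, and condition's additive score, S_cond. Test the product in:

yield ~ S_add + condition + S_int + S_int×S_cond + covariates

Swap the traits, repeat everything, and correct for two tests. A lone hit only hints at direction, as the other test might be underpowered.

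Simulate matching traits on your genotypes, with no interaction and with each one-way interaction, and run both products both ways. Name a modifier only if the score version gives about 5% false positives and useful power in each direction.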